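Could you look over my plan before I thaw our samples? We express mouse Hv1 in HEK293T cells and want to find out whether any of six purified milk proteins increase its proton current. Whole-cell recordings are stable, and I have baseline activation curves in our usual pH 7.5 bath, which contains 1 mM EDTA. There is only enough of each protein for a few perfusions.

Take the EDTA out before screening. In HEK293T cells, external chelator alone can shift Hv1 activation by roughly −40 mV, leaving an activator such as albumin nothing to add. You could discard a real hit.

The size may differ for your construct, so first compare plain bath, albumin, 1 mM EDTA and both at matched pH. Then screen without chelator or added divalent ions. Hits might simply remove inhibitory zinc, so retest them on a mutant that binds zinc poorly, check whether S3–S4 loop mutations alter the response, and confirm association by FRET.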